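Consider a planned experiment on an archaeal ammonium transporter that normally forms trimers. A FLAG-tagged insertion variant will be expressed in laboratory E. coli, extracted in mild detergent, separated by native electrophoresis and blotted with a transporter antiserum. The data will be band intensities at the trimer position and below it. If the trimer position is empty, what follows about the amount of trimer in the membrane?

Model the signal of form f with antibody a as S(f,a) = N(f) × R(f) × D(f,a). Here N is the amount in the membrane, R is the fraction reaching the blot, and D is the signal per unit of protein. A band appears when S exceeds background.

An empty position therefore limits only the product. Inferring that N is small requires adequate R and D.

Detection really does fail for the overproduced, c-Myc-tagged bacterial channel P66. Antiserum misses one mutant's full complex that anti-tag reveals, while anti-tag misses another mutant that antiserum detects. Concealed binding sites and scarcity are both only candidate explanations. If this transporter shares the problem, existing trimers would be scored as absent.

The procedure follows from the terms. Check membrane delivery and solubility to address supply and recovery. Probe duplicate blots with antiserum and anti-FLAG to change D alone. Include transporter-free cells for background and equally expressed untagged transporter for reference. Assay transport separately, because activity appears nowhere in the equation.

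Accept either antibody's specific trimer band as evidence of some assembly, and disregard blank lanes. Infer impaired assembly or stability when both show only smaller forms and the reference assembles fully.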